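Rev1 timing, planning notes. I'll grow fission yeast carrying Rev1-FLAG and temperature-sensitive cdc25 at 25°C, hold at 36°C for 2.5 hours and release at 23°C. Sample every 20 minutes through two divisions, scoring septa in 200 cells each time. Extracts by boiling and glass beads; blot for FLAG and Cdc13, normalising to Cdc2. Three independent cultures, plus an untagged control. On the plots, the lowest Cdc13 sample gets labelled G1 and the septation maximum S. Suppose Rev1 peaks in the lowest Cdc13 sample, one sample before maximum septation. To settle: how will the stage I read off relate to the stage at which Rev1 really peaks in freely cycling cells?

Let's start with what the 36°C hold does besides arresting cells in G2. It heats them and lets them grow oversized, either of which could alter Rev1. But an acute heat response should fade after release, and G1 is already brief in normal fission yeast, so extra size has little to shorten. Recurrence at our second division would show that the peak follows the cycle. Boiling limits proteolysis during extraction, and the untagged culture identifies stray FLAG bands.

Next, could our markers make early S look like G1? Cdc13 is destroyed in anaphase and stays low through G1, while replication roughly coincides with septation. Our peak sits at the Cdc13 minimum and 20 minutes before maximum septation, so two different markers agree. Some cells in that sample will probably have begun replication, but a true mid-S peak would require most to be well into it before either marker suggested so. Blurring of the boundary is much likelier than that displacement.

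We should therefore expect the stage we read to match freely cycling cells, within about one sampling interval: Rev1 peaks around G1, just ahead of bulk replication. The G1 label is reasonable, although we cannot resolve exactly where the peak falls relative to the first origins firing.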